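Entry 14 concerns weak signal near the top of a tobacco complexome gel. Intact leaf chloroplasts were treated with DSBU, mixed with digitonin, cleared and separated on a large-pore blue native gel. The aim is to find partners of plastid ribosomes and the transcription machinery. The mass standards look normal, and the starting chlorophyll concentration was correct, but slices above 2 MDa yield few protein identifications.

The likely cause is poor extraction, since cross-linking makes chloroplasts largely resistant to digitonin. Extra digitonin is unlikely to help, and dodecyl maltoside mainly recovers smaller material.

To correct this, solubilize in 1% SDS and let the cross-links keep partners attached. Incubate fresh chloroplasts (0.3 µg chlorophyll per µL) with 1 mM DSBU in 10% DMSO for two hours. Mix 1:1 with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA, and leave for 20 minutes. Do both incubations at room temperature. Clear at 20,000 × g for two minutes and load extract corresponding to 20 µg chlorophyll. Use 0.1% SDS in the cathode buffer, with no Coomassie anywhere. Raise the voltage to 100 V across 45 minutes and to 460 V across another 18 hours.

Verify the fix in tobacco, because it rests on limited Arabidopsis evidence. Compare detergents by summed iBAQ and cross-links per slice, as staining can mislead. High-mass signal should fall in an SDS control lacking DSBU. Assigned masses are only apparent.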